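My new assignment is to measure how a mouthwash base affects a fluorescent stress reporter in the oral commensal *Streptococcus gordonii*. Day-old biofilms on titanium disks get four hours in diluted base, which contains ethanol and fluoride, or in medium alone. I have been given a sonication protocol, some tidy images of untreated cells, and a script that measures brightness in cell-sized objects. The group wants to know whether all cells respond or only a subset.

Those tidy images only tell me that untreated biofilms come apart. In *S. mutans*, caffeine or xylitol can make an established biofilm withstand sonication within four hours, seemingly by inducing a lectin that anchors cells to glucan. Ethanol and fluoride trigger dextran-dependent clumping in that species too. The evidence is from one strain background in vitro, so for *S. gordonii* I have to test the idea.

It matters because my script ignores large objects. If responding cells stay stuck together, I could miss the very subset we are looking for.

I'll start with extra disks from both conditions and give them 4, 8, 12 or 16 cycles. Before any size filtering, I'll take three or more transmitted-light images per sample and work out how much of the total cell area lies in objects bigger than a pair. Thick lumps will hold more cells than their area suggests.

Whichever condition holds together longest sets the routine for both, at the fewest cycles that disperse it. Then I'll check that residual clumping is equally slight and that controls have kept their brightness and viability.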